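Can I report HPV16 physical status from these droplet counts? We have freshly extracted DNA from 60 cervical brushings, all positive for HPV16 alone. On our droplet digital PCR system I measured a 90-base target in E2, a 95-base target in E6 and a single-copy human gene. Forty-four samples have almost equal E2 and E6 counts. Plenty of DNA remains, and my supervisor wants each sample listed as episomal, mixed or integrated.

**Best answer:** For now, those 44 show only "no E2 disruption detected". A droplet lights up whenever your 90 bases are intact, even if the viral circle opened in E1, L2 or L1. Precise counting cannot fix that, and a few more short targets would leave most of the genome unwatched. E2 alone can miss roughly a quarter of integrations, and covering E1 through L1 recovers most of those with little loss of specificity.

1. Design five HPV16-specific amplicons of about 1–2 kb, with hydrolysis probes, spanning E1, E2, E4/E5, L2 and L1. Minimize gaps, since each is a blind spot.
2. Make an E6/E7 reference of similar length, so that fragmentation does not mimic integration. Exclude fixed or degraded DNA.
3. Run each assay separately with longer extension, and omit any restriction digest that cuts inside an amplicon. These products are long for droplets, so check cluster separation and recovery on dilutions of intact template. If either is poor, use qPCR with a standard curve for each.
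4. Calculate R = lowest tile count / E6/E7 count. Averaging would dilute a single break.
5. Provisionally call R above 0.9 presumed episomal, 0.1–0.9 mixed and below 0.1 integrated. These are qPCR cutoffs, so repeatedly measure intact controls handled like your samples, and lower the upper cutoff if they fall beneath it.
6. Calculate copies per cell as 2 × E6/E7 count / human gene count. Flag negatives above roughly 40, where episomes can mask integrants.
7. Sequence junctions in a subset, checking that breakpoints match the depleted tiles. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another enzyme before rejecting a call.

Full-length tandem integrants can still look episomal, and deleted episomes can look integrated. A negative result does not exclude a precancerous lesion.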